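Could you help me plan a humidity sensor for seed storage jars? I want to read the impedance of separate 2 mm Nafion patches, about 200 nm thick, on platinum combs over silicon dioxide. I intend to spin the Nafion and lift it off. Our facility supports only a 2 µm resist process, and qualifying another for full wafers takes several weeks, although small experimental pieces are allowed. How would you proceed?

Compare resist thicknesses on small pieces before committing those weeks. Your resist is ten times as tall as the dry film, but that alone does not settle the choice. Around 15–20 µm helps spin-cast Nafion lift off properly and would be my default, yet the evidence is too informal to justify an expensive change without checking.

1. Pattern your patches in about 2, 7 and 15–20 µm of resist, ideally from one family. AZ 4620 suits the thickest layer.
2. Coat every piece identically. Start with Nafion diluted to 0.83% with 2-propanol, spin at 750–1000 rpm for 3–10 seconds, and cure at 120 °C for 20 minutes.
3. Examine the resist before stripping. If the thin pattern has dissolved, try a solvent-resistant resist.
4. Lift off and tally torn, missing and bridged patches.
5. Measure the film, since this recipe spans about 60–420 nm.

If your 2 µm process does just as well, keep it. If the thick resist does better, spend the weeks qualifying it.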